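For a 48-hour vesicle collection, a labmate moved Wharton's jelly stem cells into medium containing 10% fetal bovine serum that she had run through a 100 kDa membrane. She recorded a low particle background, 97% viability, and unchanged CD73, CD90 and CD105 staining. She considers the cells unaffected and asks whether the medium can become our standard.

Her checks cannot establish that. Such membranes strip out most protein and much growth factor activity, so division can slow at 10% serum despite normal viability and markers.

She should switch to polyethylene glycol 6000, which depletes particles similarly but leaves about four times the protein. The steps are to add 5 mL of sterile 50% w/v stock per 20 mL of serum, incubate overnight at 4°C, centrifuge at 1,500 × g for half an hour, and feed 5% sterile-filtered supernatant. Because evidence across cell types is sparse, approval should await 48-hour cell counts against 4% untreated serum.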